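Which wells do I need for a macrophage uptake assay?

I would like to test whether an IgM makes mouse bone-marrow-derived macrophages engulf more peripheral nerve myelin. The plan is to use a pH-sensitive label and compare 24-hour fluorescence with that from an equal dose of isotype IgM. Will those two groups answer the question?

You also need cells with myelin and matched vehicle on each plate. One control, ChromPure Human IgM, can lower the 24-hour myelin signal in cultured rodent microglia, making an ineffective antibody look stimulatory. For macrophages, take that as a reason to check your own control.

Across three or more independent experiments, calculate antibody/vehicle, isotype/vehicle and antibody/isotype within each, and obtain confidence intervals from the logs. Use antibody/isotype to assess specificity, and claim extra engulfment only when the antibody/vehicle interval stays above 1.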